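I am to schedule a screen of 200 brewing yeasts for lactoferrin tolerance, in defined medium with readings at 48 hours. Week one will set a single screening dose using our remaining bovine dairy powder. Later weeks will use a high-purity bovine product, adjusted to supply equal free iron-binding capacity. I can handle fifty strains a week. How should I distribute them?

Before drawing a calendar, I notice that the dose gets chosen with one material and applied with another. A specification fixes only a few properties, so anything it omits can jump when the supply changes, and the jump looks like biology. Plasma-derived clotting factor X is like that: traces of its active protease disturb binding measurements with some partners and spare others, possibly by cutting them, creating false differences.

My unlisted variable would be lactoferrin fragments, which probably account for the strength of some dairy powders. If our powder is rich in them and its replacement is intact, the dose will be much too low after the switch. I could label whole trays of sensitive strains tolerant, and shuffling the order wouldn't restore the dose.

Equal room for iron doesn't mean equal antifungal potency. Intact lactoferrin can stay around 16-fold weaker even at lower iron saturation, although that figure rests on few products. Nor would I be reassured if the powder's activity survived dialysis and disappeared with iron, since fragment-rich material does both.

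So week one goes to the materials. I'll look for fragments on a gel at 2 and 100 μg per lane, then titrate both products, untreated, depleted and iron-loaded, to 1,024 μg/ml against one reference strain. That separates source from iron status. Then I'll reserve enough of one lot, set the dose with it, and randomise the strains across four weeks.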